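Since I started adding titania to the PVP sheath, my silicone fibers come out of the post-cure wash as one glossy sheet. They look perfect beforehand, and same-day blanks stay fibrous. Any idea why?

Most likely the silicone isn't fully curing when the titania is present. The PVP holds the soft cores in shape, so they look perfect until the wash removes it and they flow together. Your blanks largely clear the silicone kit and the weather.

I'd spin, cure and wash plain fibers, then add the titania once the network is set. That may suit you better anyway, since much of the titania in a sheath leaves with the PVP. Immerse the supported mat in 0.1 to 0.35 mg/mL titania in isopropanol, supplying 4 to 14% of its mass, graft under 365 nm light at 5 mW/cm² for two hours, then rinse and dry. Those are ZnO conditions, so check that titania stays on and the pores stay open. Alternatively, plasma treat the fibers and dip them in about 0.5 wt% titania in ethanol, diluting if it clumps.

If you need it in the sheath, the exact cause is uncertain, so test three:

1. The particles touching the core are hindering cure or mixing the layers. With a platinum-cured silicone, also suspect their surface treatment, adsorbed contaminants or a dispersant, particularly anything containing amines, sulfur or phosphorus. Try an untreated grade without dispersant, and cure hotter and longer, say 120 °C overnight. Extra platinum catalyst can also help.
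2. Agglomerates are puncturing the sheath, letting silicone seep out and join neighboring fibers before it sets. The mat can stay white and look fibrous until the PVP goes. Dry the powder, sonicate it in the solvent before adding PVP, and let the coarse material settle out. Then halve the loading and raise the sheath flow by about a quarter, though even low loadings may fuse.
3. The titania has changed the sheath's viscosity or conductivity enough that it no longer encloses the core. Watch for an off-center core or a pulsing cone, then lower the core feed and retune the voltage.

The quickest check is to press the sheet you already have. If it is tacky or smears, the cure is the problem. If it is dry and rubbery, mixing or leakage becomes more likely, and SEM of a cured, unwashed piece should show silicone bridges if it leaked. Because inhibition can affect just a thin surface layer, also cure a drop of silicone on dried films of each sheath solution, then peel them off and compare the undersides for tack.

From now on, wash a corner first, because an undercured mat can still go back in the oven while its sheath is on.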